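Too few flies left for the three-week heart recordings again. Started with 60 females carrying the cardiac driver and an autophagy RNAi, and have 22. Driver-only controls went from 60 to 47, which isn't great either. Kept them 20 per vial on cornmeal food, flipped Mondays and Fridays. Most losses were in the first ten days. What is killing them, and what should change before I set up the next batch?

My best bet is sticky or bacteria-laden food, with the knockdown making flies more vulnerable. Losing 22% of controls suggests husbandry, while 63% suggests an added RNAi effect.

- Females quickly churn food into a trap. Keep 10 to 15 per vial, flip every two days onto fresh, dry-surfaced food, and lay vials sideways.
- Collection can injure young flies. Keep CO2 under five minutes and let them wake in an empty vial.
- Knockdown may be harmful during development or outside the heart. Include RNAi-only controls, and if excess deaths persist, try adult induction with GAL80ts. Hand-based drivers can damage wings, which may trap flies. If you use one and see blisters or tears, clip both wings in all groups on eclosion day.

Check daily for ten days. Stuck flies or slime implicate food, while deaths within two days of sorting suggest handling. Start about 120 knockdown females, and record some at one week, since three-week survivors may be the least affected.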